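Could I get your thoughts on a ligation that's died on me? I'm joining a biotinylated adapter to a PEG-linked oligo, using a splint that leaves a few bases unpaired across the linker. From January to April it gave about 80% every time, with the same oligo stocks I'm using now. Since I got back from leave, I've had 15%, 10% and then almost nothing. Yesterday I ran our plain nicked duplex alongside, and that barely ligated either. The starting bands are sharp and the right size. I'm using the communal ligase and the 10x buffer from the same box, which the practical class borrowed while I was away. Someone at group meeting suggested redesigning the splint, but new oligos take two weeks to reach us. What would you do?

I'd replace the buffer and ligase and keep the splint. It gave 80% for months, and your plain nicked duplex now fails too, which points to a shared reagent.

My first suspect is the buffer, since its ATP and DTT deteriorate with repeated thawing and time on the bench. A close second is ligase that was left warm during the practical. Borrow some of each that is known to work, and run the nicked duplex for 30 minutes at room temperature in four tubes:

- Old ligase with old buffer should reproduce the failure.
- Old ligase with fresh buffer will work if only the buffer has gone.
- Fresh ligase with old buffer will work if only the enzyme has gone.
- Fresh ligase with fresh buffer should work, and will be the only success if both have gone.

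Thaw the buffer fully and vortex any precipitate back in. If there's none to borrow, supplement the old one with fresh ATP to 1 mM and DTT to 10 mM in the reaction.

If even the fresh pair fails, change the water and annealing buffer, then check any kinase step, especially if it uses that same buffer.

Once the control works, rerun your real ligation under the April conditions. Keep your own tube of ligase and single-use buffer aliquots at −20°C from then on.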